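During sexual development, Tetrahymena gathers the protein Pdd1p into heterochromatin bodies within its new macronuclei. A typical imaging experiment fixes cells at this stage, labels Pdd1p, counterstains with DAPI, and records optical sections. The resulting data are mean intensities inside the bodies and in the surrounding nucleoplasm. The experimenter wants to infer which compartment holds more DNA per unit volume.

Ordinarily one equates DAPI brightness with DNA concentration, which assumes equal staining efficiency everywhere. Background-subtracted signal is concentration times efficiency, so, comparing bodies with nucleoplasm:

Signal ratio = concentration ratio × efficiency ratio.

Sufficiently low efficiency therefore disguises enrichment as depletion. That probably happens here, since these DAPI-dim bodies bind anti-DNA antibody intensely. The efficiency ratio is unmeasured and its cause unknown, so neither arithmetic nor another dye guarantees a fix. Measure the signal ratio with anti-DNA antibody, expecting it to exceed 1. Because this remains relative staining, corroborate it by in situ hybridization for eliminated DNA.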